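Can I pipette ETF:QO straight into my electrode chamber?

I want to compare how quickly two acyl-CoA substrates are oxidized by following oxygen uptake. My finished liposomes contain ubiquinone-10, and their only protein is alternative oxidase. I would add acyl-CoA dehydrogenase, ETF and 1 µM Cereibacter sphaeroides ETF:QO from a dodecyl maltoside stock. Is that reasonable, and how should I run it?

Yes, direct addition suits this experiment.

It causes trouble when vesicles containing bo3 oxidase and ATP synthase are expected to make ATP. Adding detergent-purified ETF:QO to those at around 0.5 µM or more impairs ATP synthesis while electron transfer carries on. For that job, all three proteins have to be reconstituted together before detergent removal.

Your chain ends in alternative oxidase, which passes electrons from ubiquinol to oxygen and needs no proton gradient. All you require of ETF:QO is that it associate with the membrane and reduce quinone, and it does both when added directly.

1. Calibrate the electrode at your assay temperature, using air-saturated buffer and a zero-oxygen standard. Rinse the chamber thoroughly.
2. Add buffer and liposomes and start stirring. Use one liposome batch throughout so that oxidase and quinone contents match.
3. Pipette in ETF:QO to 1 µM, keeping the stock volume the same in every run.
4. Add ETF and acyl-CoA dehydrogenase. Close the chamber without trapping bubbles and record a steady baseline.
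5. Inject the first acyl-CoA, measure the initial linear slope and subtract the baseline slope.
6. Repeat with a fresh mixture for the second substrate at the same concentration, and replicate both.
7. Run each substrate without ETF:QO, and subtract that rate to allow for oxygen uptake that bypasses the chain.
8. Confirm that the rate scales with the amount of dehydrogenase. If it does not, use less, so that a downstream step does not mask a difference between substrates.

Keep the liposomes you have, add ETF:QO in the chamber and compare the corrected rates.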